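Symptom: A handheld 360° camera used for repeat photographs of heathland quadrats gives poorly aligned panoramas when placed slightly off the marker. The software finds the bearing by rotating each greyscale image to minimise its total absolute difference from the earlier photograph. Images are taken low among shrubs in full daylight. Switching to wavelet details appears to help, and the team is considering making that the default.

Likely cause: The large brightness step between sky and shrubs controls the score. Alignment then follows close silhouettes, which shift most with camera placement. Wavelet details remove uniform sky automatically, so their apparent advantage may have little to do with feature extraction.

Fix: Pick a threshold from the greyscale histogram and check that it selects sky without catching bright ground. Replace those pixels with zero in both photographs, retaining all other values. Zero is only a convenient choice, so verify that the step at the skyline shrinks. Then compare raw, sky-adjusted, edge and wavelet images at known bearings and offsets, using 0.5, 1, 2 and 4°/px.

Interpretation: Around 1°/px, pixels that ranked about last can now equal edges and overtake wavelets. Change the default only if wavelets outperform the adjusted images. Their best chance is at high resolution, where distant plants supply fine, stable detail. Blurring removes that benefit.

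Limits: This ordering rests on narrow simulation evidence. Recheck it under dark skies and with realistic camera tilt, since strong pitch can favour wavelets.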